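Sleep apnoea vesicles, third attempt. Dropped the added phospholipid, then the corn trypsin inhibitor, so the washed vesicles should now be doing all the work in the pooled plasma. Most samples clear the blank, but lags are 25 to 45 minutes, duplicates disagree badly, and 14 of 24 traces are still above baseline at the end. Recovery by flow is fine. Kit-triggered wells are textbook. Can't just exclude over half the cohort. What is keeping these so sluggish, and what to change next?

Most likely the plasma's tissue factor pathway inhibitor (TFPI) is holding back an already weak trigger. Circulating vesicles usually carry very little tissue factor (TF), and TFPI inhibits factor Xa and early prothrombinase as well as TF-VIIa, so samples can clear the blank yet stay slow and erratic. Your flow and kit results argue against lost vesicles or bad reagents.

I'd block TFPI next. Preincubate the plasma, including that for calibrators, with inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Keep phospholipid out, as it masks differences between samples, and corn trypsin inhibitor too, as it suppresses the vesicles' contact-pathway signal. Blocking can raise the background, so use a pool collected in low-contact-activation tubes, such as Sarstedt citrate Monovettes, discarding the first tube and spinning twice.

Test a few strong and weak samples in triplicate first, since how much it helps depends on your antibody and pool. You want flat blanks, finished curves and replicates within about 10%. Then rank by peak, remembering that this is activity with a natural brake removed.

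Other options, each with a matching blank:

1. Try two to four times more vesicles in the same volume. This helps if dose is limiting, but is unlikely to be enough alone.
2. Add about 1 pM TF, with no phospholipid and corn trypsin inhibitor restored at about 50 µg/mL. This should finish the curves, but measures how well the vesicles support coagulation. Use a low-lipid reagent, like that sold for platelet-rich plasma, and vesicle-depleted plasma to keep the blank low. Try 0.5 pM if the samples bunch together.
3. If only vesicle TF matters, block TFPI with corn trypsin inhibitor and 4 µM phospholipid restored. Longer lags with a TF-blocking antibody would show real TF activity.

If nothing separates samples from blanks, move to prothrombinase and factor Xa generation assays. Read for 90 to 120 minutes and prewarm everything, then rerun the whole cohort under one condition.

Keep all 24 existing traces, since excluding the slow ones selects for high activity. Lag, peak where reached, and area to a fixed time are only exploratory, given the duplicates. Unfinished curves also overestimate peak, because the macroglobulin correction is missing, and can't give an endogenous thrombin potential.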